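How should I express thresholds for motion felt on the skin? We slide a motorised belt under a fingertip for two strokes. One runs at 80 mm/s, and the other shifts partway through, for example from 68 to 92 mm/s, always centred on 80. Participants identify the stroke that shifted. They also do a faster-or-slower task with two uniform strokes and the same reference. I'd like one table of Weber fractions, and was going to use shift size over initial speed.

Use (final speed − 80)/80 for the shifting strokes and (test speed − 80)/80 for the uniform ones. Your example then comes to 12/80, or 0.15, whereas your formula gives 24/68, about 0.35.

The reason is that a participant can pick the correct stroke just by feeling that it ended faster than the other, which requires resolving 12 mm/s. Crediting them with needing 24 doubles their threshold, and the smaller denominator adds more. This follows from the design, so it holds for skin as well as eyes.

Refit both curves on those scales, take thresholds at the same percentage correct, and put total shift in a separate, labelled column. Divide each person's rescored shift threshold by their uniform threshold and get a confidence interval. With independent Gaussian noise, equal sensitivity predicts 1 if they compare final speeds and 0.71 if they compare within-stroke changes. Suspect an extra cost if the ratio is reliably above 1.

These predictions don't establish what your participants actually do. To test whether they feel the shift itself, vary base speed widely between strokes.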